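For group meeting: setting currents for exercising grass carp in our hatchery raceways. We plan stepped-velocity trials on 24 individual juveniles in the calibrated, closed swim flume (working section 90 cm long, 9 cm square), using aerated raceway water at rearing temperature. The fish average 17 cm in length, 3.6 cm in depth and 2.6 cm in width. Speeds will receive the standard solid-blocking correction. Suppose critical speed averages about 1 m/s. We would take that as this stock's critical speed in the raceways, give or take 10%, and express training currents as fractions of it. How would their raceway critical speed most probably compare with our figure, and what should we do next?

The training currents depend on what these carp can do in a raceway, while the trial records the speed at which they stop holding position in a narrow tube. Water, temperature and aeration are matched, the flume is calibrated, and 24 fish should give a reasonable mean. Treating the body as an ellipse gives about 7.4 square centimetres in a section of 81, or 9% blockage, so the correction should be modest and adequate.

But would a fish quit at the same speed with more room? At 1 m/s these juveniles are doing about six body lengths per second, where I expect carp to supplement steady swimming with bursts and glides. The section is just over five body lengths long, leaving 73 cm for surging forward. That allows some bursting, though it may cut longer surges short. The width bothers me more. A steady tail sweep of roughly 3 to 4 cm fits, but a centred fish has only about 3 cm beside each flank for vigorous strokes, veering and recovering position. It could end up on the rear screen before it is truly spent. The blocking correction only accounts for water accelerating around the body, and every fish would share the restriction, so tight replicates would conceal it.

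Could confinement flatter them instead? Slow water in the corners might help, but fish this size can shelter little of their bodies there. Raceway turbulence could also cost them something, though probably mainly near the inlet.

I therefore expect raceway critical speed to be higher than the flume figure, quite possibly by more than 10%, making the training currents gentler than intended. I am fairly confident of the direction and unsure of the size. Before fixing currents, I would test a subset in a long, wide, screened raceway section, using identical speed steps and durations and measuring velocity where the fish actually swim, then base the training fractions on that result.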